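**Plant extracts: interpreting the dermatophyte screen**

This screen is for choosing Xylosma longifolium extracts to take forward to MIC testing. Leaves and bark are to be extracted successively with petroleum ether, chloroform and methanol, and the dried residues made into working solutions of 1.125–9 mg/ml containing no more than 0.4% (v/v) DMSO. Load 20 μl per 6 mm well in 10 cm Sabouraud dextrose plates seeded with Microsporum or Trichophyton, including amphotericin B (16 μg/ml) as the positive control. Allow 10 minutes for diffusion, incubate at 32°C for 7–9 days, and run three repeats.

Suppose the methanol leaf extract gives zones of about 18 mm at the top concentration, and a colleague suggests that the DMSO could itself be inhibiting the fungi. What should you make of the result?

Let's start with what goes into the well. At the top concentration, 20 μl delivers 180 μg of extract and at most 0.08 μl of DMSO. Our colleague is right that DMSO can slow dermatophytes, but clearing growth generally takes concentrations of several percent, and broth susceptibility tests routinely tolerate about 1%. We begin at 0.4%, and diffusion only lowers it. If the agar is roughly 4 mm deep, an 18 mm zone contains about 1 ml, so the DMSO averages roughly 0.008% across it. That is over a hundredfold too little to explain the zone.

What else have we added? Methanol, chloroform and petroleum ether can all harm fungi, but the residues are dried. Even if a tenth of our residue were still methanol, we would load only 18 μg of a volatile, weakly inhibitory solvent. Cutting the well and adding liquid might disturb the inoculum at the rim, but cannot clear a further 6 mm all round.

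Then we have the agar and the timing. Ten minutes of diffusion is short, but diffusion continues while these slow fungi establish themselves. Agar does favour soluble, mobile compounds, and a week at 32°C favours stable ones. We could therefore underrate a greasy extract, and amphotericin B, which diffuses poorly, serves as an assay check rather than a potency scale. Neither effect would create a false zone around the methanol extract.

We should read the 18 mm zone as real antifungal activity from the leaf extract and take it forward to MIC testing. A 0.4% DMSO well is a cheap way to document the point, and we would expect growth right up to its edge.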